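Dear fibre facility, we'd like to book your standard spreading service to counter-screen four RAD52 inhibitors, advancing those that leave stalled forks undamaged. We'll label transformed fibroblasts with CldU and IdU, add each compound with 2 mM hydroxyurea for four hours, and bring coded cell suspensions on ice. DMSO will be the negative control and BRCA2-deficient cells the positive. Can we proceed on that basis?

Thank you for the details. Your pass criterion is that a signal persists, but this signal has a built-in backup. Assays like that catch complete destruction and overlook partial destruction, and a control that destroys everything won't reveal the blind spot.

BRCA2-deficient cells lose both nascent strands, so they will shorten convincingly. RAD52 inhibition appears to leave one labelled strand standing, which is enough for a full-length fibre. The fibre evidence covers only one inhibitor, but any of yours could damage forks and still be advanced as harmless.

Please book the S1 nuclease preparation that we use for gap assays, since removing the remaining strand exposes this kind of degradation too. Bring the cells still attached, with two dishes per condition, and add matching conditions containing 50 µM mirin. We will permeabilise them, give one dish 20 U/mL S1 and the other buffer for 30 minutes at 37°C, and then spread. Flag any compound whose shortening requires S1 and is rescued by mirin, and pass only those whose digested tracts match the digested DMSO control.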